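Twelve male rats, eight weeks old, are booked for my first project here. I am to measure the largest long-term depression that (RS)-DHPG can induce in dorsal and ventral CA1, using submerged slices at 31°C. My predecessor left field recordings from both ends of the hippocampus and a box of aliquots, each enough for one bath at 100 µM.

Recordings like these get made at 100 µM because it is customary and nearly saturates receptor assays. Yet it gives only about half-maximal depression, with EC50 values near 120 µM dorsally and 70 µM ventrally. I'll therefore need more drug. Separate slices will get vehicle, 10, 30, 100, 300 or 1,000 µM for ten minutes. I expect the dorsal maximum around 1 mM and will check it at 3 mM. Since these estimates are tentative, I'll accept each maximum only if the top two concentrations agree and a Hill fit constrains the plateau.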